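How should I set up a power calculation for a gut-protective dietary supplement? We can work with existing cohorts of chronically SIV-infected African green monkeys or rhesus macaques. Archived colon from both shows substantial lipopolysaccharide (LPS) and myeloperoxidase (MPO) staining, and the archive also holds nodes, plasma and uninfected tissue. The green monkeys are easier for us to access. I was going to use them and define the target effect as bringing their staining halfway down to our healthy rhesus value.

Colonic LPS and MPO staining reflects what tissue takes up and retains, and which cells live there, as well as what leaks through. Green monkeys in perfect health exceed healthy rhesus on both markers and can equal chronically infected ones, while keeping an intact lining and nearly LPS-free peripheral nodes. The gap you hope to halve may thus be a normal species difference, leaving your supplement nothing to repair.

Use the archive to find out which cohort has damage before calculating anything.

1. Above all, obtain a separate uninfected reference for each species and tissue. Stain everything together, including chronic rhesus as a positive control.
2. Take about 9–12 fields at 200× per monkey and average 100 × positive area / tissue area for each marker. Subtract the species' uninfected mean and note the spread between animals.
3. On claudin-3 sections, follow three or four stitched runs of epithelium at 100× and work out 100 × damaged length / total length.
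4. Stain colon with polyclonal anti-E. coli. Expect little in green monkeys, even beside heavy LPS.
5. Look for both microbial markers in axillary nodes.
6. See whether plasma LPS, soluble CD14 and intestinal fatty acid-binding protein agree, using paired samples where possible.

A suitable cohort has staining above its own reference, epithelial gaps and microbial products in distant nodes. Chronically infected green monkeys will probably show none of these, so expect to choose rhesus, where increases in LPS and MPO do track damage.

Your target then becomes half the difference between infected and uninfected rhesus. Enter that and the between-animal standard deviation into the power calculation, counting monkeys as the replicates, and include damaged epithelial length as an outcome.

Do check your own green monkeys first. What is known comes from adult Caribbean-origin males at a single site, and diet or microbiota could shift the baseline.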